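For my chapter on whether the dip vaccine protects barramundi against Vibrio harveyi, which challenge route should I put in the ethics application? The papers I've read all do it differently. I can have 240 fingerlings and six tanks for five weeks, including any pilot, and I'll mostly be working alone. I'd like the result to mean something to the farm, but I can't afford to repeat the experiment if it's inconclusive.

I'd specify intraperitoneal injection, because it gives you the best chance of enough control disease in one attempt. V. harveyi immersion challenges are often erratic. Injection bypasses the skin and gills, however, so it may understate a dip vaccine's protection.

1. Allocate 60 fish to a pilot, 90 to vaccination and 90 to a sham dip. Vaccinate immediately, holding each main group in two tanks.
2. Use the other two tanks for the pilot, with 12 marked fish at each of four tenfold doses, roughly 10^4 to 10^7 CFU, and 12 saline controls housed separately. Use a farm isolate and aim for 60 to 80% reaching the endpoint.
3. Challenge around day 24 at 28 to 30°C, with 15 vaccinates and 15 controls, distinguished by elastomer marks, in each of the six tanks. Mixing stops tank effects masquerading as protection.
4. Follow for ten days, removing moribund fish and culturing kidney. Arrange help for the first 72 hours, when most cases occur.

That gives good power to detect a fall from 70% to 45%. Ask whether acclimation can happen before your five weeks start.

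Immersion after light skin abrasion is more relevant to the farm, but I'd choose it only if your facility already has it working with this isolate. Intramuscular injection suits better if the farm's main problem is ulceration.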